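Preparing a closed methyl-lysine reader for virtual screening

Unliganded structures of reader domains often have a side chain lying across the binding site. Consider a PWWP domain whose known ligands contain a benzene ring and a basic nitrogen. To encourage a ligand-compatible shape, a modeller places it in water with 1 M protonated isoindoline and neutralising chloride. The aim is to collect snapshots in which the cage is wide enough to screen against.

Open snapshots arise when individual probes reach the cage and stabilise its transient widening. Their yield thus depends on the free probe concentration. Aromatic cations can gather into stacks that deplete this supply, probably helped by counterions, which screen repulsion over about 3 Å at 1 M. A cage that stays shut may simply have received too few visitors.

Always examine a trial run for long-lived clusters and a pronounced maximum at 3.5–6 Å in the ring-centre pair distribution. Where these occur, attach an uncharged dummy site to the middle of each aromatic ring. Let these sites interact only with one another, through

U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6],

with Rmin = 12 Å and ε = 0.0001 kcal/mol. The penalty is about 53 kcal/mol at 4 Å but only 0.4 at 6 Å, so it blocks stacking while sparing distant pairs. Collect snapshots once the maximum has disappeared and the distribution settles near unity.

Support for these values is limited to isoindoline in GAFF2/TIP3P, so repeat the check for each system. The repulsion may also stop two probes from occupying one pocket.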